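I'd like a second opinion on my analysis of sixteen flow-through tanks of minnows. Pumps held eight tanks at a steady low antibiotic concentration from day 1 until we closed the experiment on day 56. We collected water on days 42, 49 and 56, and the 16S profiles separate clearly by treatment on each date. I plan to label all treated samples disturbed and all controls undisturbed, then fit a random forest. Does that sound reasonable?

Yes, use those labels. Treatment labels become misleading when water is collected after washout, when its shift can fade within a week, or early in low-dose exposure, before a shift is clear. Your pumps were running at every collection, exposure had already lasted six weeks, and each date differs from its controls.

Bring the samples to equal read depth, fit the forest and cross-validate with all three samples from each tank kept in the same fold. Report sensitivity and specificity as performance during established, ongoing exposure.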